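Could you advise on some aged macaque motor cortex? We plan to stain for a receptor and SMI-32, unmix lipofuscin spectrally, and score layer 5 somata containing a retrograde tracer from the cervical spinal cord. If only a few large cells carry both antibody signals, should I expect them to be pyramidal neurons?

Age pigment is the usual worry, but your spectral unmixing addresses that.

A subtler issue arises whenever a handful of cells is named by a shared label: a rare second population may account for them all. Signals can be misassigned too, as when a biosensor for the signalling protein Gs also responds to activation of the related Gq/11. SMI-32 stains some large multipolar cells, probably interneurons, which can create false pyramidal expression.

For that to happen, though, interneurons must be able to enter your sample. You score only cells with axons reaching the spinal cord. Cortical interneurons send none there, and corticospinal neurons are pyramidal. So yes, expect your double-labelled cells to be pyramidal, however few they are, and count and report them in the ordinary way.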